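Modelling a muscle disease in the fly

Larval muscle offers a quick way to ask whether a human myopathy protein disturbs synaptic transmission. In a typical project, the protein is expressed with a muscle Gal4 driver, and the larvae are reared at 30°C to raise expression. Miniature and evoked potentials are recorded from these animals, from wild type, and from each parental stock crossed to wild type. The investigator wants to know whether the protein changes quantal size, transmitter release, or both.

Calculate each junction's quantal content as mean evoked amplitude divided by mean miniature amplitude, and test the disease model against co-reared driver heterozygotes. At 30°C, a driver alone can shrink quanta by roughly a third and raise release by half, changes that a wild-type comparison would blame on the protein. Evidence for these sizes is limited, so measure your driver against wild type. Do not demand a difference from both controls, since lost compensation can leave quantal content looking wild type. Heat can itself defeat compensation for impaired receptors, so repeat release phenotypes at 25°C, confirming expression.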